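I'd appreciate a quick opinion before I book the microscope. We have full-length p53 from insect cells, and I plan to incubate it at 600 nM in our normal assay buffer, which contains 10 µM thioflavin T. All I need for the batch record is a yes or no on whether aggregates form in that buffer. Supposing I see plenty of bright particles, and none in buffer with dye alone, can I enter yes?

Yes, you can. Having 10 or 20 µM ThT in the reaction makes this p53's aggregation look smaller, which matters when someone needs the amount. Your record asks only whether it happens. Whether the dye slows growth or conceals some particles, those you clearly see have still formed.

Use your normal buffer, incubate the dye-only blank alongside the sample, and image both with identical settings. If the sample is plainly positive against that blank, note the assay conditions and enter yes.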